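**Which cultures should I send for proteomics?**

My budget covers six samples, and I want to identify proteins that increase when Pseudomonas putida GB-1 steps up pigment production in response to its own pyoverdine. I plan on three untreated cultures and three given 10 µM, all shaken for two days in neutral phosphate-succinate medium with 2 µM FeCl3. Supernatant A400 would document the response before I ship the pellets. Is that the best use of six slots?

Every protein fold change is a ratio to the untreated culture, and yours would already be making pyoverdine. GB-1 in that medium is induced by 2 µM FeCl3, and cultures given 10 µM of their own pigment finish below that control. You would be paying to profile apparent repression.

Fresh 2 µM FeSO4 leaves untreated cells making almost none, so the stimulation shows clearly once you subtract the dose from the measured pigment. Grow all six cultures with fresh 2 µM FeSO4, and submit three untreated pellets and three treated ones.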